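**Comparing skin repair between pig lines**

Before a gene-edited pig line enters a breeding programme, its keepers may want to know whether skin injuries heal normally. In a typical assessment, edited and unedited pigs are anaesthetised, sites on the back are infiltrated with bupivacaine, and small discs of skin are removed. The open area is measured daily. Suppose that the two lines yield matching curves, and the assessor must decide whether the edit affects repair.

Matching curves cannot yet clear the edit. Infiltrated bupivacaine may delay early healing well beyond its nerve block, erasing a genetic difference even though both lines receive it and final closure is unchanged. Support for this is inconsistent and drawn from mice, so it needs checking in pigs. Allocate each line randomly to drug or saline, giving all animals the same alternative pain relief under veterinary guidance. Express areas as fractions of their starting size and compare the curves through day 5. If the drug slows unedited pigs and shrinks the gap between lines, masking is indicated.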